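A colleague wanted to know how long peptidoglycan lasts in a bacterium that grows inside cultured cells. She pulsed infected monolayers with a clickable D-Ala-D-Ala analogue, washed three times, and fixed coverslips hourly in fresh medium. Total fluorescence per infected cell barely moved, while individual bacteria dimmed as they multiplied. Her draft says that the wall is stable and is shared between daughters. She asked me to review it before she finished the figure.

These images establish only net retention of label. Washing can leave free or precursor-bound probe inside the cells, and bacteria can keep building it into their walls. Wall label follows dL/dt = I − kL, where I is incorporation and k is the turnover constant. If turnover is fast and the supply lasts, L levels off near I/k. Dividing that constant total among more bacteria produces exactly her pattern, so a growth correction cannot rescue it.

The essential change is to stop incorporation during the chase. I recommended these steps.

1. Choose a fast, reversible inhibitor, and verify that it prevents labeling when added with the probe. For *Chlamydia*, use the MreB inhibitor MP265 at 125 µM. A22 at 75 µM is a more toxic alternative. MreB-independent septal synthesis may require another blocker. Avoid β-lactams, which allow incorporation, and D-cycloserine, which increases it.
2. Pulse, wash, and chase separate wells with inhibitor, vehicle, or excess unlabeled D-Ala-D-Ala. The competitor alone may barely reduce relabeling.
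3. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly.
4. In extra wells, remove the inhibitor after one hour and fix after 30 and 60 minutes in probe-free medium. Returning fluorescence reveals a reservoir and active bacteria.
5. Measure background-subtracted integrated fluorescence per infected cell. Fit the blocked series to L(t) = A·exp(−kt) + C, where A is the decaying signal and C is the floor. The half-life is ln(2)/k.
6. Exclude lysis and cell loss with a counterstain and a viability assay, then repeat with a second inhibitor.

She should report the rate as label loss during synthesis arrest, since the drug might affect degradation. The evidence for this problem comes from *Chlamydia*, and her organism may differ. If label persists under a verified block, her conclusion stands.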